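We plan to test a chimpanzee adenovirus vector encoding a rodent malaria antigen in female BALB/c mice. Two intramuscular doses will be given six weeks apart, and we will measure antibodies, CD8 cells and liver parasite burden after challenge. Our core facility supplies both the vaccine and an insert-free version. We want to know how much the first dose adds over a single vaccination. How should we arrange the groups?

Start from the fact that one delivery vehicle goes into the same animal twice. The immune system learns the vehicle as well as its cargo, and that memory can hamper the next delivery. A control given the vehicle alone may therefore respond worse than an animal given nothing.

Your insert-free stock would be that vehicle. If it weakened the controls' only real vaccination, two doses would look much better than one, and you might discard a perfectly good single-dose schedule.

With human adenovirus type 5 (Ad5) in mice, prior exposure usually reduces or abolishes antibody and CD8 responses to an encoded antigen. Antibodies occasionally rise instead, as with epitopes displayed on the capsid fiber or, for unknown reasons, Friend virus antigens. Labs disagree even about Ad5, so for your vector this is a suspicion to test.

Don't treat empty vector as neutral. Set up four groups, matching dose, route and timing: vaccine twice, buffer then vaccine, empty vector then vaccine, and buffer twice as the challenge baseline. Your primary comparison is vaccine twice against buffer then vaccine.

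Next, subtract the buffer-first vaccinated group from the vector-first group, using mean log values. Do this separately for antibodies, CD8 cells and parasite burden, with confidence intervals and two-sided tests. Measure anti-vector antibodies before the second injection to confirm that the first exposure took.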